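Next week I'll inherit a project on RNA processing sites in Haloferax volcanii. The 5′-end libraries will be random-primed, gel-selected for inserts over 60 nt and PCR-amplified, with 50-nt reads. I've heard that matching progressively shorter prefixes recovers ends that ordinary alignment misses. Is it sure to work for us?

Not for certain. It's workable when short inserts survive the gel and put adapter into reads, but the evidence for heavy losses comes from one E. coli data set. So I'll look for 3′ adapter in ours. If it's rare and nearly everything maps, whole-read alignment will do. If it's widespread, I'll try prefixes first, with trimming as an alternative: save exact matches, drop one 3′ base from the others, and repeat to about 15 nt. I'll count each strand and length separately, using lengths that clearly outperform shuffled reads.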